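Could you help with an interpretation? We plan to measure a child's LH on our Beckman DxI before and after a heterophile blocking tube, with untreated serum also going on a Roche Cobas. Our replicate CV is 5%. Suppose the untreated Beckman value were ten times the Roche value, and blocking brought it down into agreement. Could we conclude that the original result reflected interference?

Imprecision is the obvious worry, but your CV accounts for changes of only about 14%, far short of a 90% drop.

What caught my eye is that you are adding antibodies to an assay with components that can bind them, which can make the treatment a source of error. With Beckman LH, the tubes push a minority of sera up by 2- to 40-fold, probably through mouse antibodies interacting with anti-mouse particles.

That artifact misleads by raising the treated value, however, and your conclusion rests on a fall. Even if it contributed some signal, it could only have made the drop smaller, and it cannot explain a disagreement between two untreated aliquots. So yes, read the result in the usual way. A large fall into agreement with an independent platform supports real interference. Mark the original LH as unreliable and report the untreated Roche result.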